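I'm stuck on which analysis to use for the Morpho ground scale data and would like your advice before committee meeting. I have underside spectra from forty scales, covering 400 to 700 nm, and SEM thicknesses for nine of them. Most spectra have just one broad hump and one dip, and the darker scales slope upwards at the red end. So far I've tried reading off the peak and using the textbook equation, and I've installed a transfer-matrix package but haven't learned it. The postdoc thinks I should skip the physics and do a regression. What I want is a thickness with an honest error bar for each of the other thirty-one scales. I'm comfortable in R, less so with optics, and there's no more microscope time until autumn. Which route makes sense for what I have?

Fit each whole spectrum with the single-film Airy equation in R. One layer doesn't need transfer matrices, and nine points are too few for a standalone regression.

1. Fix the index at 1.56 and fit thickness, amplitude and offset. Scan 80 to 350 nm first to avoid the wrong interference order.
2. For darker scales, add a smooth background rising towards red, since that slope is probably melanin. Check how much this moves the thickness.
3. Fit the nine blind, then compare with SEM. Lamina fits can run about 20 to 25 nm thicker than sound sections, though not on every setup, so let your nine set the correction. Subtract their mean bias from the other thirty-one and use 2.4 times the standard deviation of the differences as an approximate 95% prediction interval. The fit's own errors will be too optimistic.

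Flag scales darker than your nine as less certain, and show the committee fitted against SEM thickness.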